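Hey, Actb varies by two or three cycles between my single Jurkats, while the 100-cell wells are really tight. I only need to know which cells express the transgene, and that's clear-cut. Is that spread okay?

Yes, that's normal. Two or three cycles is about a four- to eightfold range, which is expected for Actb in single cells because transcription comes in bursts and cells differ in size and cell cycle stage. The 100-cell wells average that out, and their tightness suggests your assay is behaving well.

Since the transgene calls are clear-cut, go ahead and score them:

- Use Actb only to confirm that a cell was present and amplified. Don't normalise to it, as that adds its noise to your result.
- Call a cell positive when the transgene amplifies cleanly, and negative when it is absent and Actb is in the usual range.
- Exclude wells with absent Actb, or Actb several cycles beyond the main group, so that empty wells and poor lysis don't count as negatives.

Report the positives as a fraction of the cells that passed, and keep the same cutoffs across plates.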